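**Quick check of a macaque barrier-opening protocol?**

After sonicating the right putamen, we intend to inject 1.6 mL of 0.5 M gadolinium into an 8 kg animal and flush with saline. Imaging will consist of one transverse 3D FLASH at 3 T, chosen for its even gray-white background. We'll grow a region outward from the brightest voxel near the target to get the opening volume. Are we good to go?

**Best answer**

Many would query the dose, but yours works out to the standard 0.1 mmol/kg.

What catches my eye is the assumption that the brightest thing nearby is the thing you made. An indicator lights up its delivery channels as well as its destination, and evening out the background does nothing to distinguish them.

Your brightest voxel could well be in a vessel. The region would then grow along it, overstating the opening or even giving a volume for a failed sonication.

Avoiding MPRAGE's tissue contrast gets you partway, but you also want blood suppressed. Replace FLASH with T1-SPACE, a 3D variable-flip-angle turbo spin echo, at TR 700 ms and TE about 6.4 ms. This hasn't helped in every lab, so run both at first, in alternating order, and compare contrast-to-noise. See that large vessels are dark and the left putamen has no comparable spots. Slow veins may persist, so examine the seed in three planes before growing anything.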